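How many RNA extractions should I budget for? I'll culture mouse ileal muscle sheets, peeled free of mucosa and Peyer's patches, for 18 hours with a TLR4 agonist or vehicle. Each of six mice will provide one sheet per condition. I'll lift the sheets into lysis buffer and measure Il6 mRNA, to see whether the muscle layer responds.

Best answer: Variation between animals is the usual concern, but each of your mice supplies its own control. The count really depends on whether lifting out the tissue abandons part of your target. Selective losses skew what remains, much as excluding poorly read genome positions removes the variable ones and makes diversity look low.

Full-thickness ileum has that problem overnight. Its villi detach and can take all the detectable response with them, so people need a separate villus sample from each well, with segments matched for patches. But villi belong to the mucosa, which you remove before culture. Your sheets have none to shed, and the layer you're asking about is the one you collect.

Budget for twelve extractions, one per sheet, and analyse the ΔCq values as six pairs.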